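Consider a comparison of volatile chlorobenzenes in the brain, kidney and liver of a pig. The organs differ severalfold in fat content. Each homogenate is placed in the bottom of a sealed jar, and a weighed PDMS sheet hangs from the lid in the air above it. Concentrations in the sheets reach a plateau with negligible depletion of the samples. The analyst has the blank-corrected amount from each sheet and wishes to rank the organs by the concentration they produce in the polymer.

The natural first step is to divide each amount by its sheet's mass, and here that is correct. Trouble arises when silicone touches tissue and soaks up lipid containing the analyte. Such uptake can differ twofold or more among organs, regardless of fattiness, so immersed sheets each need correcting by their own weight gain. These sheets, however, hung in the headspace. Chlorobenzenes cross the air gap, whereas storage and membrane lipids do not evaporate. Calculate C = A / m from the amount A and sheet mass m, and rank the organs directly.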